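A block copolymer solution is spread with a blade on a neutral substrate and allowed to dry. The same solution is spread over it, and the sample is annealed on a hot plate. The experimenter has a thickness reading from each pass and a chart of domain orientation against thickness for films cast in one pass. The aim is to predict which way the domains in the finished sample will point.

Start with deposition. If coats that separately measure h₁ and h₂ together measure roughly h₁ + h₂, the first has probably survived, leaving a buried boundary.

Heating starts two processes. Forming domains requires chains to move about one domain spacing, while mixing the film requires travel across its depth. Diffusion time scales as distance squared, so domains should form first, and they then hinder mixing. Each coat can thus select an orientation that survives long annealing.

It follows that reading the chart at h₁ + h₂ can mislead. Read it at h₁ and at h₂, then consider joining. Two layers of vertical cylinders should register and fuse, although layering can also favor horizontal order.

This mechanism is inferred from PS-b-PMMA films of one or two coats, about 75–200 nm thick. To test it, quench stacks and equally thick single coats below the glass transition after roughly 5, 60, 300 and 1200 seconds of heating. Compare cross-sections, and take lasting differences as a sign of kinetic trapping.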